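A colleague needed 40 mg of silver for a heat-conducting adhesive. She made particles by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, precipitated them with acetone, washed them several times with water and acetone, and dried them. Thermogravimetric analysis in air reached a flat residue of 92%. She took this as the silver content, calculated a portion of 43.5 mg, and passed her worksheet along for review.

Counting the residue as silver is the standard approach, and it fails when something else in the powder also survives heating. That can happen after reduction with sodium borohydride. The reagent turns into sodium borate, acetone can precipitate the salt with the particles through repeated washes, and the salt then remains in the pan. Such a powder needs a direct silver assay for accurate dosing.

Here, however, ethylene glycol served as both solvent and reductant. None of the ingredients supplies boron, so no borate could have formed. The polymer burns off in air, and leftover glycol and wash solvents leave during heating. The flat end of the trace indicates that these losses have finished. Using acetone is not in itself a reason to doubt the result.

Her reading of the residue is therefore appropriate. The required mass is the silver target divided by the residue fraction, or 40 mg/0.92, which rounds to 43.5 mg. No borate correction or extra purification is called for, and she can weigh out the powder as planned.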